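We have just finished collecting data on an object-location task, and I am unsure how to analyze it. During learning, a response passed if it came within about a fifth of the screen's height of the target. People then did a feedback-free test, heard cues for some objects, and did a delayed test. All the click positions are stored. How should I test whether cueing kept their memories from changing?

Measure how far each object moved between tests: sqrt((x2 − x1)² + (y2 − y1)²). With such forgiving training, people memorize slightly misplaced positions, and those are probably what cues revive. Target distance misses much sideways movement, even with baseline error controlled.

Remove baseline guesses and balance conditions on starting error. Confirm, ignoring condition, that most people's delayed clicks average closer to their earlier clicks than to the targets; otherwise, use target distance. Then test within participants whether cued objects moved less. Give accuracy too, since unchanged answers can be wrong and improved sensitivity is still uncertain.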